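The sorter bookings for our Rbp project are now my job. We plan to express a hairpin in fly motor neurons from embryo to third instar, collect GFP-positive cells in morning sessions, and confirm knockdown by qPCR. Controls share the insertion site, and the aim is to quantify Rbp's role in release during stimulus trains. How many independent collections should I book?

That depends on what they must establish. We're depriving a connected system of one member for days while assuming that the rest hold steady. If they don't, several losses get recorded under one name. Deleting yeast FLO11 to study colony smoothness has this problem: it also alters the expression of that gene's own regulators, possibly through feedback, and makes shape look too influential.

For us, the rest means the other release proteins. A design just large enough to confirm Rbp loss could miss their decline and leave us overstating Rbp's role.

So I must size the experiment for the partners. Rbp RNAi brings unc-13 mRNA down by roughly half, with cac and Rim falling too, although nobody has established why. I'll book pilot sorts, estimate variation between biological replicates, and choose enough collections to resolve a 30–50% decrease in each. Every sample must cover those three, Rbp and two stable references. I'll record a partner as preserved only if its confidence interval rules out a meaningful drop.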